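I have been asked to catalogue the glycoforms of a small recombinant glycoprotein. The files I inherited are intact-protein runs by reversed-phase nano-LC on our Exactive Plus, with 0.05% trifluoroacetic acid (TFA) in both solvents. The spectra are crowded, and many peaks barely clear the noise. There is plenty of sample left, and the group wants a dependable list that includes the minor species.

Before assigning anything, I need to know which peaks are just protein carrying TFA. Those adducts split the signal and pass for extra glycoforms.

My instinct is to turn up in-source collision-induced dissociation (CID), but on this instrument even 100 V may leave them untouched. All Ion Fragmentation (AIF) at just 10 eV can cut them roughly tenfold. The numbers are on different scales, and AIF uses the nitrogen-filled collision cell, which may transfer energy better.

1. I will pick strong, medium and weak glycoforms and, for each, sum the top three isotope peaks across the top three charge states.
2. I will repeat that for satellites at m/z offsets of n × 113.993/z, where n is 1 to 3 and z is the charge. I need unadducted intensity and the adducted-to-unadducted ratio in triplicate.
3. I will enable AIF at minimum energy. This matters most, and may suffice if the separation needs TFA.
4. If I can spare resolution, I will also switch completely to 0.05% difluoroacetic acid (DFA). Halving or blending TFA would leave adducts, while 0.1% DFA can restore separation but lose weak glycoforms. DFA offsets are n × 96.002/z, and I must reselect charge states because they rise by about one.
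5. I will keep the conditions giving the most glycoforms with clean, non-overlapping isotope patterns above a fixed threshold, say 10,000, in all three runs.
6. I will compare AIF on and off for increased sialic acid loss at 291.095 Da. An unchanged charge distribution would reassure me only indirectly.

The evidence for this is narrow and imperfectly controlled, and in-source CID does work on some setups, so I will also try it on and off with everything else fixed. My final list will label compositions as proposed, since intact masses cannot prove them.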